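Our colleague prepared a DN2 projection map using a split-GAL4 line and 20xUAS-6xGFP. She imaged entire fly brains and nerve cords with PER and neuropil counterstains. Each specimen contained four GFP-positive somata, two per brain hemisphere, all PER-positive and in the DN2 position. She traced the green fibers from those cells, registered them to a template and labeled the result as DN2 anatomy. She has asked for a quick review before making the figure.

Match the labeled somata to the intended cell type, which her images already allow: all four are DN2s. Fibers need sorting by exclusion when other cells share the label, as happens when GAL80 is expected to silence a group and fails to do so. Her line does not depend on GAL80, and the counterstained specimens show the target labeled alone. There are no neighboring arbors to remove, so direct tracing was correct. She can go ahead and present the map as the combined DN2 arbor.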